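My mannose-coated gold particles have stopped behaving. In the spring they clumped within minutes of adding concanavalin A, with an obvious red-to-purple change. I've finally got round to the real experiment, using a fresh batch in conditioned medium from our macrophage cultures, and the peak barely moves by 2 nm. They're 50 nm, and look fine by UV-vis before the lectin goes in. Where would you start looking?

I'd start by repeating the spring assay in its original buffer, because the particle batch, the medium and the age of the lectin have all changed. Failing that, use 10 mM HEPES at pH 7.4 with 0.1–1 mM each of calcium and manganese chloride. Titrate fresh ConA from about 10 nM to 1 µM, since a large excess can suppress bridging.

Run buffer, unconditioned medium and conditioned medium side by side, including spring particles if any remain.

- If only buffer works, which is my bet, the medium is interfering. Its glucose (typically 5–25 mM) and serum glycoproteins compete for ConA, while adsorbed proteins can hide the mannose. Desalt the medium into assay buffer. If that doesn't rescue it, reduce the serum or collect serum-free.
- If buffer fails too, suspect low mannose coverage or inactive ConA. Active ConA should clump the old particles or turn a glycogen solution cloudy. If it does, remake the particles with fresh ligand.
- If only conditioned medium fails, secreted proteins are probably competing or coating the particles. Try dilution or a shorter conditioning period.

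To separate competition from persistent coating, spin exposed particles gently and retest in buffer. Continued failure suggests a coating, which short PEG backfilling can reduce. Once the colour change returns, check that 100 mM methyl mannoside prevents it, confirming that the clumping is specific.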